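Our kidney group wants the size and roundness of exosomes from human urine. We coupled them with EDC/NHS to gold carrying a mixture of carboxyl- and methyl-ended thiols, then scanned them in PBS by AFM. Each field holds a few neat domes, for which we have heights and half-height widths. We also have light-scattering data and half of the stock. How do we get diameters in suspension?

The usual approach converts each dome into a sphere of equal volume, but that silently assumes intact, representative exosomes.

The derivation shows why. Subtract tip broadening from width W using D = W cos θ − 2r(1 − sin θ), with tip half-angle θ and tip radius r well below height H. Volume is then πD²H/6, giving a suspension diameter of (D²H)^(1/3). Pure flattening leaves this unchanged. A fragment holding one eighth of the volume, however, returns half the diameter and may still look round.

Your monolayer can cause an underestimate that large, possibly through rupture or selective capture, and sparse fields are a warning. Remount the stock on poly-L-lysine/glutaraldehyde mica, which generally yields more numerous, taller exosomes despite the polycation. Incubate cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then 15 µL of amine-free sample, allowing 30 minutes and a PBS rinse for each.

Support for this ranking is thin, so keep whichever surface better matches your scattering sizes, remembering that scattering favors large particles. Describe roundness as that of attached exosomes.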